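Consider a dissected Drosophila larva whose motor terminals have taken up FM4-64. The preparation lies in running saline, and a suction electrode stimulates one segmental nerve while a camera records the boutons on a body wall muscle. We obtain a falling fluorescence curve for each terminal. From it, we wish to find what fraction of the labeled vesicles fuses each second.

Equating the decay constant with the fusion rate risks an underestimate, because it assumes that every fusion empties a vesicle of dye.

Let F be the releasable fluorescence and k(true) the fusion rate per vesicle. In a short interval dt, vesicles carrying fluorescence k(true) × F × dt fuse. If a fraction f of their dye escapes before retrieval, then

dF = −f × k(true) × F × dt,

and therefore, approximately,

k(observed) = −(dF/dt)/F = f × k(true).

The curve yields only the product, so no fit can separate the factors. With f at one half, the answer is halved. Running saline does not guarantee that f approaches one, since it acts on dissolved dye and FM4-64 is slow to leave lipid. Each part of the procedure follows from this equation.

1. To raise f, capture dye before it can reenter membrane. Wash with about 1 mM Advasep-7 or Captisol, both β-cyclodextrins. Since f is set during each fusion, continue supplying the scavenger, with glutamate receptor blockers, through baseline and all stimulation.
2. To attribute dF to stimulation, record a few resting minutes and exclude runs declining faster than about 1.5% per minute.
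3. To define F, finish with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline. Confirm that this train reaches a plateau in larvae.
4. To obtain k, divide each window's loss rate by its opening fluorescence. Use roughly 20-second windows at 20 Hz or 90-second windows at 1 Hz. The equation integrates to one exponential only for constant k.
5. To test f, compare FM4-64 without scavenger, FM4-64 with it, and faster-dissociating FM2-10 with it. Since f cannot exceed one, FM2-10 should bring no further gain when clearance is complete. If it does, improve clearance.
6. To detect delayed escape, measure a brief train from rest to rest. Its fractional loss per stimulated second should approximate that early in a long train.

This procedure rests on hippocampal cultures, and results vary between laboratories, so complete both tests before interpreting larval rates.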